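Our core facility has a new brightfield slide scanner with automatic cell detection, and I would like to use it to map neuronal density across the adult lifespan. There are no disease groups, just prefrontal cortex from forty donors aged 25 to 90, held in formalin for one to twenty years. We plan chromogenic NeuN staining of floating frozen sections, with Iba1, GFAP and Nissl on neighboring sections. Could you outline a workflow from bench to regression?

Your most consequential decision is the NeuN antibody, because the scanner will record an unstained neuron as absent, and changing its threshold cannot restore missing signal. Select on performance in comparably stored tissue, disregarding clonality. Mouse monoclonal Abcam ab104224 can label neurons across your whole storage range. Rabbit monoclonal ab177487 should handle your one-year blocks but is liable to fail at five years and beyond.

1. Cut 50-μm pilot sections at both ends of the storage range. Include two or more antibodies for any unvalidated target.
2. Immerse them in tubes containing 10 mM citrate and 0.05% Tween 20, pH 6.0. Stand the tubes in boiling water for 20 minutes, then on ice.
3. Quench endogenous peroxidase. Permeabilize for one hour with 50% ethanol, and block in 10% goat serum plus 1% albumin for two hours.
4. Leave sections in ab104224, initially at 1:5,000, at room temperature for 18 hours.
5. Give successive one-hour incubations in biotinylated anti-mouse IgG (1:200) and avidin-biotin complex.
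6. Allow roughly ten minutes in glucose oxidase-nickel-DAB. Pick a time that suits both extremes and hold it for all forty donors.
7. Confirm by eye that nuclei stain throughout the gray matter and that the software finds the pale ones. If only long-stored sections look empty, verify neurons by Nissl and change antibody.
8. Scan with locked illumination and exposure, and average fields to obtain one value per donor and stain.
9. Regress each outcome on donor age and fixation years together, making sure young and old donors overlap in storage time.

Keep those models separate. Longer fixation tends to dim NeuN, Iba1 and Nissl but may intensify GFAP, so a shared correction or normalization to Nissl would mislead you. These patterns have a narrow evidence base and are not consistent between laboratories. Graph your own intensities against storage time before attributing anything to aging.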